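When aphids feeding on a leaf are frozen in place, their stylets reportedly stay embedded more often if liquid nitrogen is poured on the opposite face than if it is poured on the insect. This applies to wire-tethered aphids on attached melon leaves during electrical penetration graph recording. Pouring straight onto the aphid is the obvious approach, but it risks losing the stylets that mark the feeding site.

A direct stream reportedly tends to knock the aphid off, stylets and all. Whether this explains the difference is unproven, since pouring on the far face could instead anchor the stylets by freezing the leaf first. The advice is the same either way. The following recipe is workable, though not known to be the best.

1. Plan at least two to three freezes per usable sample, plus extra for dissection losses, and adjust to your own yield. Even with opposite-face pouring, reportedly only about one attempt in two or three leaves the stylets in place.
2. Before recording, strap the leaf to a holder that also carries the aphid's wire. Before freezing, turn the holder so that the feeding aphid hangs underneath.
3. Hold the liquid nitrogen under vacuum for several minutes, until it freezes.
4. Release the vacuum so that the nitrogen turns liquid again, and pour it on the upper face within about 15 seconds. Then cover the leaf with powdered dry ice to keep it frozen.
5. Keep leaves that have lost their aphid. Even in successful freezes, the body reportedly tends to break away from the stylets.
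6. Cut off the frozen leaf and freeze-substitute it in 95% ethanol for at least two days at −78.5 °C, then at least one day at −20 °C. Let it warm slowly to room temperature.
7. With the leaf in 95% ethanol, search the feeding side for stylets, using a stereomicroscope and transmitted light.

This procedure gives usable samples from at least one resistant and one susceptible melon line, and from partly dissected midribs. Its advantage and yield are unproven for other insects, other plants or thicker tissue. In those cases, alternate about ten opposite-face and ten direct pours, keeping nitrogen preparation, volume, pouring height and wire slack the same. Count the leaves with embedded stylets and inspect tissue preservation, expecting to detect only a large difference. If direct pouring clearly does better, switch to it. Otherwise, and by default before any check, pour on the face opposite the insect.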